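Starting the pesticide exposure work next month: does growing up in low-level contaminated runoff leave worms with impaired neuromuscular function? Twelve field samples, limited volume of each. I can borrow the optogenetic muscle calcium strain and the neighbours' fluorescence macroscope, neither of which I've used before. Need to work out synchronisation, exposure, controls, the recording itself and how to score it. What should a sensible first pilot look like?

I'd first establish that you can detect a known defect, then spend sample on just two or three sites.

1. Learn the rig on untreated worms. Assuming ChR2 and RCaMP, grow them in the dark on OP50 with all-trans retinal (about 100 µM in the bacterial suspension). Worms without retinal should give essentially no response, and levamisole receptor mutants, if available with the reporters, a smaller one.

2. Freeze the runoff in single-use glass vials with headspace. Check pH and conductivity, and filter through glass fibre, noting that this removes particle-bound pesticide.

3. Bleach gravid adults and hatch the eggs overnight in M9.

4. Expose from L1 to young adult, about three days at 20°C, shaking. Use roughly 100 worms in 0.5 mL, with equal food, retinal and salts throughout. Three wells each at 80% and 20% runoff need only 1.5 mL per site per run. Glass limits adsorption. Pooled imaging may need nearer 1,000 worms per well, so check your signal before committing sample.

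5. Include clean water, an upstream sample and reference water spiked with aldicarb (try 1, 10 and 100 µM). Record body length and stage, since delayed development can mimic impairment.

6. Wash the worms and let them settle on thin unseeded agar, without anaesthetic. Image with yellow-green excitation at 5 to 10 frames per second, recording 10 seconds of baseline, 120 seconds of blue light and 60 seconds of recovery. Start near 1 mW/mm², then find a submaximal intensity. The long stimulus matters because impaired release can leave the peak normal and show only as earlier fatigue.

7. Subtract background and any blue-light offset, and score peak ΔF/F, rise time and decline during stimulation, blind to treatment. For decline, divide each ΔF trace by its own peak and average a late window (try 90 to 120 seconds, and check it on your controls). Count swimming thrashes in siblings too.

Repeat on three days, treating wells as replicates, and use that variation to size the full study. Cholinesterase inhibitors may raise baseline calcium or prolong responses, so keep the raw fluorescence. If imaging proves noisy, screen all twelve by thrashing and image only the interesting ones.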